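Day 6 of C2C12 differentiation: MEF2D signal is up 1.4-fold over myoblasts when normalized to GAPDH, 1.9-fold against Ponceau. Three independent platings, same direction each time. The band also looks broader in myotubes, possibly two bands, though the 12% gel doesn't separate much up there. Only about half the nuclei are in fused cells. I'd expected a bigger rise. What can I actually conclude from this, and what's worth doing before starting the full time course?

You can conclude that MEF2D rises modestly and consistently, though three platings leave the size uncertain. Nothing looks wrong. Myoblasts already express MEF2D, and it is generally induced less dramatically than MEF2C. Unfused cells may also dilute a larger rise in myotubes, and 50% fusion is respectable.

I'd favor the 1.9-fold figure. The discrepancy implies that GAPDH rose about 35% relative to total protein, which is plausible during differentiation. Use Ponceau, after checking linearity with a dilution series.

The broader band could reflect the switch to the muscle-specific α2 isoform, β exon inclusion or altered phosphorylation. Rerun your lysates on a 7.5% or 8% gel until the 37 kD marker nears the bottom, with and without lambda phosphatase (30 minutes at 30 °C, without phosphatase inhibitors). Collapse into one band indicates phosphorylation. Test splicing by exon-specific RT-PCR, since α1 and α2 are almost the same size. Meanwhile, quantify the whole region together.

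Blot those lysates for myogenin and myosin heavy chain too. If both are clearly induced, go ahead with days 0, 1, 2, 4 and 6, keeping each plating on one gel and collecting RNA in parallel. Harvest day 0 at a fixed, subconfluent density, because crowded myoblasts start differentiating and shrink your fold change.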